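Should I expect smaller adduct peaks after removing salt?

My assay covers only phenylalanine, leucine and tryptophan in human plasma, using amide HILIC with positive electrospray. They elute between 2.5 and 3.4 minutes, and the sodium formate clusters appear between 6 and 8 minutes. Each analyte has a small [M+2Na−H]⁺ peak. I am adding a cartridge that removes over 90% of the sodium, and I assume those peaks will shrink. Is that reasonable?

Yes, smaller peaks are the sensible expectation for your three compounds.

Desalting can enlarge sodium adducts when an analyte's ionization was being heavily suppressed by sodium. That concerns polar amino acids eluting just behind the sodium peak, on the tail of its broad band. Their ionization can probably recover enough to outweigh the fall in the fraction that forms adducts.

Your last analyte is off the column more than two minutes before that band begins, so there is no suppression from the band to relieve. Adduct area is roughly proportional to recovery × ionization efficiency × adduct fraction. With efficiency about the same and less sodium available, the area should go down. These early, less polar amino acids are the very ones for which a decrease is expected.

Go ahead as planned. Prepare the same plasma with and without the cartridge, and compare absolute areas for the adducts and protonated ions separately to find the size of the change. Include the usual extraction blank, since plasticizers from cartridges can suppress early peaks.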